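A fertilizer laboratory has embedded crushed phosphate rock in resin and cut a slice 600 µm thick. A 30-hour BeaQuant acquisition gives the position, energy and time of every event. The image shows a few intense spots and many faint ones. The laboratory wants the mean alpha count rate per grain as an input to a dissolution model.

Plot each spot's counts against time before admitting it to the average. The reason follows from how counts arise.

A grain emits at a rate proportional to exp(−λt), where λ is the decay constant. For long-lived sources, λt is negligible, so the rate is constant. However, sections thicker than about 100 µm can carry surface air pockets, which also generate events, probably by charging and discharging under high voltage. Their rates tend to climb for 4–10 hours and then plateau. Dust and electronic discharges usually fade. Summing over time erases these differences, and spectra cannot reliably recover them. Faint false grains then pull the mean down.

A constant rate gives Poisson counts, whose variance equals their mean. For about 25 equal bins with raw counts n and mean m, Σ(n − m)²/m therefore approximately follows a chi-square distribution with degrees of freedom equal to bins minus one. Merge bins until m exceeds five. A large value indicates unsteadiness, and the shape suggests its cause.

Average the steady spots, listing probable artifacts and spots too sparse to judge separately.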